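Dear colleague,

Seeing bacteria shed radioactive zinc slowly, a hasty reader would call them poor exporters. But the assay adds unlabelled zinc to chase the tracer out, and a dose near the growth-inhibiting level can itself slow the loss, possibly by inhibiting the cells or diluting their internal tracer.

Similarly, paired pipette recordings in rat brain slices can find far fewer connections than voltage imaging, possibly because ATP and GTP spilling from the approaching pipettes suppress transmission. The traces look clean regardless. In each case, something supplied to take the measurement can alter the living activity first.

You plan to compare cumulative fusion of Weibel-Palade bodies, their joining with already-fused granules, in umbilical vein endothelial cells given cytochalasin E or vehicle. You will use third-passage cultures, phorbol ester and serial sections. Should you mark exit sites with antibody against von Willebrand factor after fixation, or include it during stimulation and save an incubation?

The second option introduces your own chase or pipette solution, a measuring reagent that reaches the cells while they work. It catches cargo at the opening. Those assays read low, but yours would read high, and mainly in one arm, so matching the antibody across groups won't help. You would wrongly conclude that actin keeps granules apart.

Cytochalasin by itself leaves fused granules open for minutes, yet cumulative fusion stays near 10%. With antibody also present, expect roughly half. The probable reason is that obstructed cargo stalls clathrin-mediated retrieval and leaves fusion machinery on the granule.

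So take the first option. Fix, leave the membranes unpermeabilised, and label with antibody and 10 nm gold. Count the fraction of fused granules whose membranes clearly touch another. If you also try live labelling, include it with both drug and vehicle, and judge actin's role only from the dishes stimulated without it.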